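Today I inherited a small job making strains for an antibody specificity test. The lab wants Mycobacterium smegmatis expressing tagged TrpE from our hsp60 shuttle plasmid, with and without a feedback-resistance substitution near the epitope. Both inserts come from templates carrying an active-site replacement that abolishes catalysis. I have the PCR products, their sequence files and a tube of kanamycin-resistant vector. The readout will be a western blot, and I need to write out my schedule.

My first step is to establish whether these proteins can do any chemistry, because that decides the cloning host. Both carry the inactivating active-site replacement, so they cannot. I will build the plasmids in DH5α in the normal way.

I paused because hsp60 is active in E. coli. With a working, feedback-resistant TrpE behind it, there may be no correct clones even when the wild type is easy to obtain. I would not trust LB or the missing partner subunit to prevent that, and I would send those ligations straight into the mycobacterium. The suspected cause, which has not been tested directly, is uncontrolled conversion of chorismate to anthranilate. My proteins cannot convert anything, so losing feedback control has no flux to release. Skipping E. coli would only give me fewer colonies and slower screening.

On the first day I will cut the vector and inserts for directional cloning, ligate them, and transform DH5α, including a control without insert. On the second I will check a handful of kanamycin-resistant colonies by junction PCR and start cultures. On the third I will miniprep, run digests, and submit the promoter and full coding region for sequencing. I need to see the tag in frame, the active-site replacement in both plasmids, and the feedback substitution in just one.

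Once the reads agree, I will electroporate the intact plasmids and an empty vector into M. smegmatis using 0.2 cm cuvettes at 2.5 kV, 25 µF and 1,000 Ω. After recovery I will select on 25 µg/mL kanamycin, wait three to five days, confirm colonies by PCR, and prepare lysates for the blot.

I expect similar recovery for the two constructs. If both E. coli plates are bare, I will look at my cells and ligation reagents.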